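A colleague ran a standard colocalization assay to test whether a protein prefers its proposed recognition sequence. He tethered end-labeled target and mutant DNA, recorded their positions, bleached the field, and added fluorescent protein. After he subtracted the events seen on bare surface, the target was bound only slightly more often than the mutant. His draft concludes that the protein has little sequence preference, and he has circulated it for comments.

Repeat the measurement with the mapping dye cut off the DNA before the protein goes in. A DNA dye can attract a protein's label, producing false binding at precisely the positions being scored. Bare surface has no such dye, so the subtraction cannot account for it. Bleaching leaves the dye's remnants in place, and moving the dye farther from the binding site would leave it just as accessible.

This bears directly on the conclusion. A true bound fraction p appears as p + (1 − p)a when an independent artifact affects a fraction a of templates. Both values rise, and the gap between them shrinks.

He should remake both templates with a restriction site, such as NdeI, about six bases from the 5′ end of the labeled primer, keeping biotin on the other primer. Each must be cut just once, with the full footprint and its flanks left tethered.

Next he should load and map them sequentially in one field, recording fiducial beads and bleaching as little as possible. A pilot that follows spot loss to a plateau, alongside a no-enzyme control, will set the enzyme dose and time. He should digest in the dark without moving the stage, rinse away enzyme, fragments, and buffer, and reimage. After correcting drift and discarding spots that still fluoresce, he can start recording, inject protein, and score the stored coordinates within a radius based on measured offsets. Staining a spare digested chamber will show whether the DNA stayed put.

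The concern rests on a qualitative report for one pair, Atto633 and Atto565-Tris-NTA, on one surface, and persistence after bleaching is unproven. He should therefore test cut and uncut mutant DNA with labeled protein and with label alone. If cutting changes nothing, he can drop it. If discrimination remains poor without the dye, his conclusion may well be right.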